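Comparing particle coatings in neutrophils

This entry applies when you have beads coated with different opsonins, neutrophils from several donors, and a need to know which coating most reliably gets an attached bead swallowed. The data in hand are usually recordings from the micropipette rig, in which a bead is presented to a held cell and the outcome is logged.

Above all, let cells and beads meet freely in suspension, then measure how much cell-associated fluorescence survives an external quencher. Pipette delivery can make C3b look as effective as IgG, although many C3b beads bound in suspension stay outside.

1. Attach an Atto647 oligonucleotide covalently to the beads, then coat at matched opsonin densities so that dose cannot explain a difference. Keep unopsonized controls. FITC, which escapes this quencher, can track total association.
2. Shake about ten beads per cell in serum-free medium at 37°C, initially for 10–25 minutes. Titrate the coating to stay below the uptake plateau, where differences disappear.
3. Chill on ice to stop uptake, and split each sample. Add buffer to one half and complementary BlackBerry Quencher oligonucleotide, at 1 µM final, to the other to darken exposed beads. Fix both after ten minutes on ice.
4. Run cells and free beads together on the cytometer, gated separately. The free beads' quenched-to-unquenched ratio, r, measures incomplete quenching and should be near zero.
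5. Take the background-subtracted mean Atto647 signal of all neutrophils with quencher (Q) and without (U). Avoid percent positive, since one internal bead keeps a cell positive however many remain outside.
6. Calculate the internalized fraction as (Q/U − r)/(1 − r), which assumes that uptake leaves brightness unchanged. Compare within donors, because donors vary.
7. Confirm bead location by confocal microscopy. As an independent test, settle cells for 30 minutes on coverslips with matched opsonin densities. Score adhesion and spreading separately, ideally by reflection interference contrast, to catch cells that stick but never start.

Keep the rig for mechanics. Forced contact is an unproven explanation for the disagreement, and no general correction factor is known. When comparing methods, match bead size, temperature, antibody source and cell isolation. Bead rankings may not hold for microbes.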